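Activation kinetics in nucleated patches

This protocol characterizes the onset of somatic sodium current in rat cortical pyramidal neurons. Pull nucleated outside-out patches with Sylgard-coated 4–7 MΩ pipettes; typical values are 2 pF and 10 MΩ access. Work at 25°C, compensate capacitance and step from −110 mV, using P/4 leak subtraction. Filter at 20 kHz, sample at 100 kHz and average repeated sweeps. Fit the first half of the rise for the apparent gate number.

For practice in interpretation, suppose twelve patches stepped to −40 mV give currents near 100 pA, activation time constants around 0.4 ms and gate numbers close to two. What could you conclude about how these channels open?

Let's put the channel's speed beside the equipment's. Our patch charges with a time constant of 10 MΩ × 2 pF, or 20 μs, twenty times faster than the 400 μs activation. The filter adds roughly 20 μs of delay. Half the rise takes roughly 300–500 μs, giving us thirty to fifty samples, so the onset is well resolved.

Could we lose voltage control? Passing 100 pA through 10 MΩ costs just 1 mV on a 70 mV step. That shifts the rates slightly, but is too little to reshape the onset, and the compact patch has no dendrites or axon to escape the clamp.

Next we ask whether lag could masquerade as a gate. Charging and filtering together contribute roughly 40–50 μs, which could raise the exponent by several tenths if left uncorrected, so we should measure it and adjust time zero. Making a single exponential look fully second order would take roughly twice that lag. The bias is also upward, so it cannot explain why we get two instead of three.

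Finally, could inactivation cut the rise short? At −40 mV it takes roughly a few milliseconds, so it has removed only a modest fraction of the current by half peak. That mainly affects the fitted amplitude and time constant.

We can conclude that these channels open after a short but real delay, with an onset approximately described by m² kinetics and less sigmoidal than the classical Hodgkin–Huxley m³. This suggests at least two closed states, with about two kinetically significant steps before opening at −40 mV and 25°C. It doesn't mean there are only two voltage sensors, since faster transitions or cooperative movements would be hidden. Repeating the fit at other test voltages would show how general that description is.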